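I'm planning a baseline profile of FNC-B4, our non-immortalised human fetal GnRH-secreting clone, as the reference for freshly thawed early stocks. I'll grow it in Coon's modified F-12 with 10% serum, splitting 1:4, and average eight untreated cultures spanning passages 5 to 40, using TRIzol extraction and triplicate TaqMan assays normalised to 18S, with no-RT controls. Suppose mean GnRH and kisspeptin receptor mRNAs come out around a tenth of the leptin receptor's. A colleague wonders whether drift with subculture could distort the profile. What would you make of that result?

Let me count the doublings. A 1:4 split is two, so passages 5 to 40 span about 70. That is an enormous stretch for non-immortalised human cells, long enough for senescence, selection of faster-growing variants and loss of specialised features. Being a clone doesn't prevent those changes.

Would that affect this ratio? It would cancel only if all three transcripts drifted together. GnRH and the kisspeptin receptor belong to the neuroendocrine phenotype that could fade, whereas the leptin receptor is widely expressed and might persist. If one early culture expressed all three equally and the other seven had lost the first two, you'd get about an eighth. Uniformly low expression would give much the same mean, and neither 18S nor the no-RT controls distinguishes those cases.

I'd plot each culture against passage, then build the reference from several independent thaws at roughly passages 5 to 8. Your one-tenth figure would describe a mixture of culture ages, and I wouldn't accept it as the baseline for early stocks.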